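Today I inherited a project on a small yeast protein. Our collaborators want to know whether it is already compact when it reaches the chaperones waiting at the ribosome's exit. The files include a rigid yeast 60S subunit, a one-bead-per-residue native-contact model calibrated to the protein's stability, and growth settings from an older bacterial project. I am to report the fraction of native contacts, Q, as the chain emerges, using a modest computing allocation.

The usual economy is to grow the chain quickly and call the resulting Q conservative. Its flaw is that haste can also push Q upward. Residues apparently collect in the tunnel when they are added faster than the chain can diffuse out, and I could mistake their contacts for a compact chaperone substrate. Folding after release would not protect me.

Nor can I trust the bacterial settings, since the safe rate probably varies with tunnel shape and friction.

I will begin by timing escape from the yeast tunnel after release, avoiding addition intervals far below that rough guide. Most of my allocation will then go to comparing a candidate interval with one tenfold longer, using 30 independent trajectories apiece. Mean Q must agree within uncertainty at each length. Otherwise I will move slower and compare again, finally keeping the shortest interval that passes.

Support for the crowding explanation is slim. If fast runs look more compact, I will halt growth midway and watch whether the surplus contacts fade as the chain spreads outward.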